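What happens when a standard is less constant than we think? Virologists often score entry into cell lines relative to a supposedly universal envelope protein, VSV-G. Some lines resist that control, probably by blocking its particular route, so every score divided by it is inflated. Any quotient reports on its bottom half as well as its top.

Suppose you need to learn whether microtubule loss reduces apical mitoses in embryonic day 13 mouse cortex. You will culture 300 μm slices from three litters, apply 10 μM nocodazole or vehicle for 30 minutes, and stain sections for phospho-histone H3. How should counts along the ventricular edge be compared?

Edge length is your VSV-G, a tempting standard that may differ between groups, although here the error runs downward. Nocodazole can thin the wall and stretch the edge 1.2–1.3-fold, so a fifth of the mitoses seem to vanish when none has. Not every lab sees the same thing, so check your slices.

1. Image before and after treatment, tracing the apical curve between fixed landmarks along the sectioning direction.
2. Calculate s, the treated after/before length ratio divided by the vehicle ratio.
3. Calculate treated density as s × 100 × count / traced length in μm.
4. Compare this with controls, including the uncertainty in s, before inferring anything about migration or mitosis.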